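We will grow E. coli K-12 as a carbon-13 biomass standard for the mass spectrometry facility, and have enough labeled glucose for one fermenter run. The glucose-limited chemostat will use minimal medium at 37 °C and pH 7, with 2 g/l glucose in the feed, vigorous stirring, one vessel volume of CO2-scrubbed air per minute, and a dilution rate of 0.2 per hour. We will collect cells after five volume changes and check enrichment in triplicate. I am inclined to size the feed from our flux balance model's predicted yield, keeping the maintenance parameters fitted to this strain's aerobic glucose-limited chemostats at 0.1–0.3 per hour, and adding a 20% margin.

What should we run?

A flux balance yield can mislead when its maintenance terms are carried into unfamiliar conditions, but these were fitted to the same strain under the same limitation, and 0.2 per hour sits in the middle of their range. That rate is also well below where acetate overflow or washout would be expected. I would anticipate roughly 0.8 to 1 g of dry cells per litre, and be surprised by a shortfall exceeding the 20% margin. Carbon-13 should have too little effect on growth to matter.

The model mainly determines the working volume needed for your harvest, because glucose use then follows from the settings. Five volume changes take 25 hours and consume 10 g per litre of culture, in addition to the starting charge. Oxygen demand should be around 6 mmol per litre per hour, which a vigorously stirred vessel can comfortably supply.

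A less obvious risk is that scrubbed air could strip out the carbon dioxide that E. coli needs for its carboxylation reactions. At this glucose throughput, though, respiration should put about 0.25% carbon dioxide into the exhaust, several times the atmospheric level, and pH 7 keeps a useful share dissolved as bicarbonate. A very dilute starting culture might lag, but the established chemostat should supply its own needs, with carbon that is already labeled.

Carryover is similarly limited. Even entirely unlabeled starting biomass would fall to about 0.7% of the total after five volume changes, comparable to the carbon-12 in typical labeled glucose, and a labeled starting charge would leave far less. Your enrichment measurements will establish the actual value for the standard.

Run the chemostat as proposed, sizing the feed from the predicted yield with the 20% margin. I see no reason to spend labeled glucose on a pilot.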